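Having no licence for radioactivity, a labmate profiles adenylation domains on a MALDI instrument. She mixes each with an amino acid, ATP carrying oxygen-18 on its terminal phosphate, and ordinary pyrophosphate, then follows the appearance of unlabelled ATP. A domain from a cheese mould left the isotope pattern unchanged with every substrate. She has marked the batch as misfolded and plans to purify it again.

Changing the detector leaves the chemistry the same: light ATP appears only if adenylation reverses. Her batch may still work forwards. Before repurifying, she should incubate it overnight with each panel member, ATP, magnesium and 150 mM hydroxylamine to trap any adenylate. After adding acidic ferric chloride and centrifuging, she should look for absorbance at 540 nm above both enzyme-free and substrate-free controls. To verify a hit by intact mass, she should load a carrier-bearing construct with only about two equivalents of amino acid and ATP, because multiple additions can mask the single-residue peak.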